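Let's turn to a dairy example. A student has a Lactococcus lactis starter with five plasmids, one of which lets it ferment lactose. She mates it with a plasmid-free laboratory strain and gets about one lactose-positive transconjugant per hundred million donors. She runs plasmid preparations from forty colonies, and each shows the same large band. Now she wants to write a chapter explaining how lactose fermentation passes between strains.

Notice that frequency. At one in a hundred million, she may be selecting rearrangements, and her recipient may determine which she sees. Even recA⁻ laboratory E. coli strains can differ this way. The evidence is mixed, so she must test it in Lactococcus.

She should mate the same donor cultures with three unrelated, counterselectable recipients and compare about twenty-five colonies from each. Then she should put every product type into one plasmid-free host and mate again. If transfer leaps, the rare step was probably rearrangement, with easy conjugation afterward.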